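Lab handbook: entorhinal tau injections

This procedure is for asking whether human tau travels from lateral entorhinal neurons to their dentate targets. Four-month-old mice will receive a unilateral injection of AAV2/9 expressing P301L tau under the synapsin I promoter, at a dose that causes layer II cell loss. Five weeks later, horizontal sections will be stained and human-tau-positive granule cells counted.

1. **Include a group given tau and eGFP vectors together, 2 billion particles each.** When tau destroys this projection, harmless eGFP also appears in scattered granule cells. This is the essential control.
2. **Give another group 3 billion particles of eGFP vector alone.** This tests for injection and vector damage. Its label stays within the intact pathway despite the higher reporter dose, so using it as the only control makes tau look specially mobile.
3. **Score both proteins in granule cells, along with layer II survival and terminal loss.** Less degeneration can mean less labeling without any block of propagation.
4. **Run in situ hybridization for transgene RNA before naming a mechanism.** Vector escape from dying terminals is the leading explanation, but uptake of leaked protein is possible. Transcripts in labeled cells point to vector. Their absence favors uptake, provided weakly transduced neurons test positive.
5. **If eGFP appears downstream, report only that granule cells contain tau.** The route is open to a bystander, so do not score them as tau-specific propagation.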